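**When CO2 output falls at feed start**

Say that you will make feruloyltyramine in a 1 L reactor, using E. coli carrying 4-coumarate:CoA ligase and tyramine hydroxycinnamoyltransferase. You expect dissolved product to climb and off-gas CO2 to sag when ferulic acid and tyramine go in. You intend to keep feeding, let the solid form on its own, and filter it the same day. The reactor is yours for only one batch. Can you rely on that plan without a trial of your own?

Yes. Your product, host and scale are the ones for which this procedure works. It is adding seeds that would call for a trial first.

1. **Prepare the cells.** Use glucose-fed M9 at pH 7, with dissolved oxygen above 30%. Induce with IPTG, express overnight at 16 °C, and produce at 28 °C from an OD600 near 70.
2. **Add no product at feed start.** Seeding looks like the obvious cure for the dip because it removes the spike in dissolved product. Respiration drops anyway, so the drop does not need the spike. Expect seeded broth to clog the filter more readily, with no gain in titer. That expectation comes from a single run, but it leaves no reason to spend your only batch on seeds.
3. **Feed ferulic acid at about 5 mM/h, with a 10% molar excess of tyramine.** Do not hurry it, because 10 mM/h suppresses respiration lastingly and costs most of the titer.
4. **Keep feeding through the dip.** At the correct rate, CO2 output should recover within about five hours.
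5. **Follow total product by HPLC.** Dilute whole broth in 0.1 M CAPS at pH 11 first, so that the precipitate is counted.
6. **Harvest when total product levels off as respiration fades late in the run.** The early dip is not the signal to stop.
7. **Filter straight away under vacuum through 16–40 µm sintered glass.** Broth kept for more than a couple of days at 4 °C can filter poorly.
8. **Wash and dry.** Rinse the cake once or twice with 30–50 mL of 2% HCl to remove residual broth, then dry it.

Run your batch unseeded as planned, and reserve the filter for the day of harvest.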